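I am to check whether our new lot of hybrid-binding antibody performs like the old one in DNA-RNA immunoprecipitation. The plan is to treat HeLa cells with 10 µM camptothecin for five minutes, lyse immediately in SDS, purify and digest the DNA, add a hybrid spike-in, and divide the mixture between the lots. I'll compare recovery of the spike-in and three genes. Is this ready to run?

A delicate structure has to get through extraction here, and anything that falls apart will look naturally scarce. SDS turns drug-trapped topoisomerase I into permanent nicks, which probably let neighbouring R loops unwind. That may well happen in my dishes, and it would matter if I were measuring induction.

To favour one antibody, though, the loss would have to differ between my tubes. Both are filled from one finished extract, so they contain the same surviving hybrids, along with a spike-in that never went through lysis.

I'll lyse immediately as written, mix well, set up replicate aliquots with equal amounts of each antibody, and compare percent input.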